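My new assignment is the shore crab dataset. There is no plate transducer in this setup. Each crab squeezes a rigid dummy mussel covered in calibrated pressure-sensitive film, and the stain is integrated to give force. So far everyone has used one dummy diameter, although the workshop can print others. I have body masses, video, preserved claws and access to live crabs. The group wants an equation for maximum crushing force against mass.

The film tells me force at whatever opening the dummy imposes. Small crabs open further, but I can't conclude that they lose more force. Their best angle might be wider too. If the large crabs are further from their own optimum, one shared curve could move the exponent in the wrong direction. Locating the optimum by size is my main job.

First, I'll order several diameters and use them within every size class. Two camera views will give me the hinge axis, contact point and opening angle θ.

Second, I'll standardise the readings. The film senses load normal to its surface, so I'll divide by the cosine of the angle between that normal and the closing direction. Then I'll multiply by contact out-lever over tip out-lever, both perpendicular to the hinge axis. There is no sensor arm to correct for.

Third, I'll dissect claws across sizes and model

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

V is muscle volume, Lopt optimal fibre length and Lo the out-lever. Rotating the finger geometrically gives fibre length L, pennation φ and effective in-lever Li. Peak stress σ and shape β should come from this crab or a close relative.

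Fourth, I'll fit the angle where L equals Lopt for each class by nonlinear least squares, aiming for eight or more crabs within about 25% of each dissected specimen's mass. I'll regress that angle on mass before considering a common value.

Fifth, I'll scale each curve to peak at one, divide each force by its resulting fraction f, and refit. The exponent will change by minus the slope of log f on log mass.

Finally, I'll check that scatter falls, residuals lose their angle dependence, and any drift in optimum survives removing sparse classes. Evidence for drift comes from a single ant species, so I won't presume its direction. I'm also assuming full activation, negligible passive force and constant σ and β. A good fit won't validate those assumptions, so I'd like some directly measured individual peaks for comparison.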